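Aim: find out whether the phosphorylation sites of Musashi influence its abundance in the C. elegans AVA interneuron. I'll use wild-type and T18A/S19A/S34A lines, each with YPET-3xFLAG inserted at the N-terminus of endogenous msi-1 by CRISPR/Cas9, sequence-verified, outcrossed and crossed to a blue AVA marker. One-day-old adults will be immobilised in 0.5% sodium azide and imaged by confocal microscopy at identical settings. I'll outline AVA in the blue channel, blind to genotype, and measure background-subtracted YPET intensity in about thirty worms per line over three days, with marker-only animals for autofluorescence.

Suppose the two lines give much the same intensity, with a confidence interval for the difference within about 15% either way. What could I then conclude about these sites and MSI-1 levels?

Since you would be measuring a fusion, the first thing to weigh is whether the tag changes how MSI-1 behaves, particularly as the three sites lie near the tagged end. Both lines carry the same tag at the endogenous locus, so a general effect on expression, folding or stability is shared. To hide a real difference, the tag would have to block phosphorylation of these residues or override the turnover they control. That is possible, but the sites are some way from the junction, in a probably flexible region outside the RNA-binding domains, and nothing here suggests such interference. It is a modest qualification, which a check that tagged wild-type worms retain normal msi-1-dependent forgetting would reduce further.

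The other consideration is whether the measurement could flatten a difference. YPET is sensitive to pH, and azide can acidify cells, but with similar mounting times that should scale both lines alike and preserve their ratio. Autofluorescence could dilute a difference if it made up much of the signal, and your marker-only animals let you measure and subtract it. Neither is likely to turn a substantial change into an interval as narrow as yours.

You could reasonably conclude that preventing phosphorylation at T18, S19 and S34 together does not appreciably change steady-state levels of tagged MSI-1 in AVA in one-day-old adults, with differences larger than about 15% disfavoured. That is an informative negative result: these sites are not needed to maintain normal abundance under your conditions. It leaves open smaller effects, changes after learning or with age, and effects on RNA binding or translational control. If the mutant has a behavioural phenotype, altered MSI-1 activity would be a better explanation than altered baseline abundance in AVA.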